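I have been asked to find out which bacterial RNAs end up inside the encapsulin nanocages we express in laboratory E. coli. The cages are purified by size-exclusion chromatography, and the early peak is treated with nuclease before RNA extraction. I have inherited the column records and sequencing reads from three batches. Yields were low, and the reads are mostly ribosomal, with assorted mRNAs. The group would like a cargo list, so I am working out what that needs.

Cellular complexes can elute with cages and may shield RNA from nuclease, so this peak could yield reads with no cage present. If the cages hold little, that background could dominate. Ranking my existing reads cannot identify cargo.

Above all, I need the same elution window from cells that make no cages. Column buffer lacks the complexes, and total RNA has skipped the purification that selects them.

I will grow three independent pairs of producing and empty-vector cultures, induce both, and process equal cell numbers. I will collect identical windows even if the control trace is flat, then digest, extract and sequence everything alike. I must record yields, since autoscaling makes traces of RNA look substantial.

In edgeR, I will test cage fractions against control fractions. Enrichment is roughly cage counts per million (CPM) divided by control CPM. I will start by requiring CPM above 1 in at least two samples, Benjamini–Hochberg adjusted p below 0.01, at least eightfold enrichment and mean cage log2 CPM above 0.5. Hits between control replicates would call for stricter limits.

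Because CPM gives only proportions, I will measure candidates and rRNA by RT-qPCR in equal fraction volumes. Sequencing total RNA from both cultures will help show whether abundance or induction explains any apparent preference.

I also want electron micrographs of both fractions, to look for cellular complexes and score at least 100 cages per batch as full, empty or indeterminate. A few full cages could supply much of the RNA. If repurification sharply lowers RNA per unit of cage protein, I should suspect carryover.

Finally, I will check whether opening the cages makes candidates nuclease-sensitive, treating the control too because its complexes may also open.

Unenriched RNA gets reported as indistinguishable from background, although random capture remains possible. I cannot predict this column's background until I measure it.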